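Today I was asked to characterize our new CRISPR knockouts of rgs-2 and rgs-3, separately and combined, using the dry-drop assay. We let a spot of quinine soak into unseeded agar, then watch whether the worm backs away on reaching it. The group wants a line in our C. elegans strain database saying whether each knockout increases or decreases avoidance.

Most people would first standardize on one wait off food. That could give me the wrong direction, because singles turn from unresponsive to hypersensitive at around 30 minutes, and the double only at 45 to 60. I will instead test separate batches of every knockout beside wild type at 10, 30, 45 and 60 minutes, with buffer, dilute and strong spots. Each entry will describe the curve of differences from same-time controls. Those switch times are uncertain for dry drops, so any rising curve gets later points.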